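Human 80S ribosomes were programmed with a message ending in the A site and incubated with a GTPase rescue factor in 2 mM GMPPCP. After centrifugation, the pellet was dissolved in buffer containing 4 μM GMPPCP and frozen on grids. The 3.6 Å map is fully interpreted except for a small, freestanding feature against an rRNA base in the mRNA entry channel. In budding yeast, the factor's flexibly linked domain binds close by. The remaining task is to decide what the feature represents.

The order in which to test candidates follows from what each particle has been through.

During assembly, the message is too short to reach the entry channel. Surfaces that normally stack against bases and neutralize phosphates are exposed to 2 mM of a molecule with both. Hence, begin by identifying the sites your construct empties and listing all reagents at their maximum concentrations.

During pelleting, some assembly liquid stays behind. If it forms a small fraction f of the final volume, mass balance gives

C ≈ C_buffer + f × C_assembly.

Supposing f = 0.03, the nominal 4 μM becomes 64 μM. Occupancy would be C/(C + Kd) at equilibrium, but Kd is unknown and release may be slow. The 500-fold dilution therefore cannot eliminate GMPPCP. This is the crucial deduction, because discarding the reagent leaves the yeast domain looking like the only explanation.

During imaging, ordered matter produces density in keeping with its size. Measure the feature against a nucleotide in the same map. A triphosphate weighs around 0.5 kDa, and a 70-residue domain around 8 kDa, with secondary structure to match. Domain-sized or chain-connected density calls for protein or RNA first. Borrowing the yeast domain also requires that the domain itself be conserved.

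For a detached, nucleotide-sized feature, it follows that GMPPCP is fitted first. It was in excess, so a filled GTPase pocket is no objection. Seek a flat, stacked base with phosphates near magnesium or basic side chains. Then compare other additives and ions, refining in one half-map and evaluating in the other.

This account predicts that the feature needs both reagent and vacancy. Examine longer-message maps at the same resolution, and test directly by withholding or substituting GMPPCP. The reasoning is plausible, but observational support is tentative.

If the fit stands, report density consistent with GMPPCP, probably introduced by reconstitution at 2 mM, and infer no function. If it is inconclusive, model nothing.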